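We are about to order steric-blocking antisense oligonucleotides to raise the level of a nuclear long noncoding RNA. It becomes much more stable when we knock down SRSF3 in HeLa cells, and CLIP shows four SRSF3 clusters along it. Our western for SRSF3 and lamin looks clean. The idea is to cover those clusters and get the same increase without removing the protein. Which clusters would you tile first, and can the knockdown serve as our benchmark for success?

Hold the large order, because that benchmark may be unreachable. Removing SRSF3 from HeLa cells also reduces RBM7, ZCCHC8 and MTR4, which together form the nuclear exosome adaptor NEXT. An oligonucleotide covering a binding site should leave NEXT intact, so it cannot reproduce whatever stabilization came from losing the complex. That could be much or all of your effect, despite the CLIP clusters.

First, rerun the western with those three proteins and RRP40 added, using a titration of control lysate to estimate losses. Measure a promoter upstream transcript in the same nuclear RNA, with RRP40 depletion as a positive control. Reduced NEXT and a rise in this substrate would mean the knockdown may overstate what blocking can achieve.

Next, mutate the clusters singly and together in an expression construct, confirm that binding is lost, and measure decay in cells with normal SRSF3. Collect both nuclear and cytoplasmic RNA, as export may shift. Tile the clusters whose mutation slows decay, and take that gain as your provisional benchmark. If even the combined mutant decays normally, reconsider the purchase.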